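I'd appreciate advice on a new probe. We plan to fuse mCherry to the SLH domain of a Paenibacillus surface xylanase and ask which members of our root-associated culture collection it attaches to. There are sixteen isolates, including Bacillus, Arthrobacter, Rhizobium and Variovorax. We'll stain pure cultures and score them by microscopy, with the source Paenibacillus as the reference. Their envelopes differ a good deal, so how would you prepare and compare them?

The usual starting point would be to treat everything with EDTA so that outer membranes don't keep the probe from the wall. I would pair every treated sample with an untreated one. The SLH domain of the endolysin LysBT1 labels untreated E. coli BL21(DE3) and Geobacillus stearothermophilus, yet labels neither in 10 mM EDTA. It isn't established that other SLH domains share this behavior, so treat it as something to check with yours. The LysBT1 conditions are a reasonable place to begin.

First, wash exponential-phase cells of every isolate and make two aliquots. Include Rhizobium, Variovorax and anything else you think unlikely to bind.

Second, incubate the aliquots at 37°C for an hour with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, one with 10 mM EDTA and one with none. Wash each twice.

Third, photograph intact cells at the same exposure. Carry mCherry alone and your source Paenibacillus through both conditions as negative and positive controls. A bright reference in EDTA doesn't clear that buffer for other species, since the LysBT1 probe keeps labeling its own host while missing those two strains.

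Fourth, provided the controls behave, assign each isolate an outcome. Labeling only without EDTA is EDTA-sensitive, labeling only with it is treatment-dependent, labeling in both means either condition serves, and labeling in neither means no detectable binding. These outcomes won't tell you what the ligand is or why a signal disappears.

Finally, follow up unexpected positives with 0.16 µM of a binding-site mutant that you have confirmed no longer labels the source strain. If the isolate goes dark, that supports binding through the site. If it stays bright, describe the attachment as possibly nonspecific.

Plan on thirty-two samples plus controls, and rule out no isolate on its treated aliquot alone.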